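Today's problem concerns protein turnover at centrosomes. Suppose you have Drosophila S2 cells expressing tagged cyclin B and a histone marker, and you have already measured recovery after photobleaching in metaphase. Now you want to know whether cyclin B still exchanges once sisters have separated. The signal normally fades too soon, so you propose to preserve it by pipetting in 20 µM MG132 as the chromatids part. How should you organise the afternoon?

The detail to notice is that these are S2 cells. They respond so slowly to MG132 that a dose given at separation comes roughly 30–60 minutes too late. Your cell would destroy its cyclin B and leave mitosis as usual. Slow uptake is the likely reason, although that is untested. Dosing at onset suits human U2OS and RPE1 cells, but each cell type needs its own head start.

You want inhibition to arrive after enough securin has gone to release the sisters, while some cyclin B remains. Can you predict separation half an hour ahead? You cannot, so you dose first and choose afterwards.

Begin in drug-free medium by marking many metaphase cells, without favouring those that look ready to separate. Take one baseline round of images, allowing about five minutes per round. Now add MG132 to 20 µM, write down the time, and leave it in. Follow every position for at least an hour.

The earliest cells to divide will exit normally, so do not give up on the dish. You want those entering anaphase about 30–60 minutes after addition. Any still in metaphase beyond that will probably stay there. Film your chosen cells faster if needed, and allow at least two hours from dosing to capture an hour of arrest.

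Before bleaching, check that chromatids remain separated and condensed, with no reforming nuclei, well after controls have exited. Cyclin B should still show at centrosomes. In a spare dish, inhibit Cdk1 with 10 µM RO-3306 after 30–60 minutes of arrest, which should cause almost immediate exit. Review whole movies, because arrested cells often return to a metaphase-like arrangement.

Finally, this window rests on few cells and its yield is unknown, so confirm it that first afternoon. You are measuring an anaphase-like state with persistent Cdk1 activity, so compare it with untreated anaphases wherever you can.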